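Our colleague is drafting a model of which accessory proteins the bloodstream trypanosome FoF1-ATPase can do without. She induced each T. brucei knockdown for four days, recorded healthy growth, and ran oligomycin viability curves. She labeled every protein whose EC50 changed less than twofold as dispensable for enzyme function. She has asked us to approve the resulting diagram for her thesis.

Retest the supposedly dispensable proteins using carboxyatractyloside, an inhibitor of the ADP/ATP carrier, before approving the diagram. Oligomycin barely crosses her cutoff even when a subunit is mostly gone, and reserve capacity keeps growth normal. Limiting substrate delivery can widen the difference to tenfold or beyond. She should calculate EC50(uninduced)/EC50(induced) and judge it against parental scatter. Because this approach has had little validation, she also needs an established subunit knockdown alongside. Native immunoblots, carrier blots and safranin O polarization assays should support the final labels, as drug response alone cannot prove dispensability.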